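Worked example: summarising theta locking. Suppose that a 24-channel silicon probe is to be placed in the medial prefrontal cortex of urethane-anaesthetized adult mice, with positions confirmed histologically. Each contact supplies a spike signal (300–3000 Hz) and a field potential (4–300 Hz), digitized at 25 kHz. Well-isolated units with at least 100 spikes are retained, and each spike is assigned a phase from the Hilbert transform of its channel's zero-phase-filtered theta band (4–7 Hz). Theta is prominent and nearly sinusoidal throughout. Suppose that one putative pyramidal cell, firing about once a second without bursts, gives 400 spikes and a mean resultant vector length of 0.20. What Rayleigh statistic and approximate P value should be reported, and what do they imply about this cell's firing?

The spikes and the phase reference come from the same contact, so some of each spike waveform can leak into the field potential and create apparent locking. To matter here, that leakage would have to shift the phase of the ongoing theta wave appreciably. A spike lasts a millisecond or two and has very little energy between 4 and 7 Hz. As a rough estimate, a 100 µV spike leaves a microvolt or so in that band, against prominent theta of tens of microvolts or more. At one spike per second without bursts, these remnants do not accumulate. Leakage can matter at high gamma frequencies, but it is far too small to explain a vector length of 0.20 here. The nearly sinusoidal theta also means that phases are sampled evenly, as the test assumes.

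The Rayleigh statistic is Z = nR² = 400 × 0.20² = 16. For this sample size, P ≈ exp(−Z) ≈ 1 × 10⁻⁷.

Report n = 400, R = 0.20, Z = 16 and P ≈ 10⁻⁷, together with the preferred phase. The cell is clearly locked to local theta, with moderate strength. If the modulation is sinusoidal, its firing rate swings about 40% above and below the mean, so it fires throughout the cycle but is a little over twice as likely to fire at its preferred phase as at the opposite one.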